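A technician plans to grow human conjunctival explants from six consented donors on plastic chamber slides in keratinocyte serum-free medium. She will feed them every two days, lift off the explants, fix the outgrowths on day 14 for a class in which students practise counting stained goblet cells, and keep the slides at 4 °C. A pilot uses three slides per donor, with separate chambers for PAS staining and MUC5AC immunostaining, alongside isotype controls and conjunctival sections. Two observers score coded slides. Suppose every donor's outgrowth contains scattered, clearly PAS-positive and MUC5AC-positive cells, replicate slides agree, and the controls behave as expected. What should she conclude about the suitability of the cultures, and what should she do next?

The cultures need only provide recognisable goblet cells that students can count, and the pilot tests that directly. Keratinocyte serum-free medium encourages epithelial proliferation and can limit goblet differentiation, so an outgrowth with almost none was a reasonable worry. Clearly positive cells from all six donors on day 14 answer it. Lifting the explants might likewise have removed goblet cells or torn the sheet, but the scored slides have already been through that step.

PAS also stains glycogen, which could make ordinary epithelial cells look mucin-filled. However, MUC5AC staining independently shows scattered goblet cells in neighbouring chambers, while the isotype controls and tissue sections support its specificity. Separate chambers cannot prove that every PAS-positive cell contains MUC5AC, but a counting exercise does not require that, so diastase digestion would add little. Plastic can fluoresce and can be attacked by clearing solvents, and fixative can mask epitopes, yet clear staining on these same slides shows that none of these has caused practical trouble. Coded scoring by two observers and agreement between replicates make wishful reading or one lucky culture unlikely.

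Storage is the only step that the pilot may not fully represent. Fixed mucins are generally stable, so serious loss at 4 °C over an ordinary interval before a class seems a small risk. Goblet cell frequency in culture may also differ from that in living conjunctiva, but the students are practising a method, and scattered cells are easier to count than crowded ones.

She can conclude with good confidence that the cultures suit the class, and should go ahead and prepare the teaching slides exactly as planned.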